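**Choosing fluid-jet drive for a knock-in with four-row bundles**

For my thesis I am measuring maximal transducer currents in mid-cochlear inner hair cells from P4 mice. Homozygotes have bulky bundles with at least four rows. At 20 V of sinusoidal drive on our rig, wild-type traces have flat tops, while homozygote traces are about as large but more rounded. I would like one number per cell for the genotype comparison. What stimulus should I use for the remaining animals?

**Best answer**

The standard move is to add voltage until the tops flatten, but bulky bundles can split and lose transduction before they saturate. You would get an underestimate at high drive, just as you may be getting one now.

Cap the sinusoid where the rows still move together, and let an offset do the remaining work. Play a short burst, step the jet toward the tallest row, and replay the burst unchanged. You could start with five cycles at 50 Hz and a step lasting 100 ms, sized at a quarter of the burst's peak drive. Watch the bundle as you enlarge the step, pausing several seconds between sweeps, and stop once the replayed response no longer increases. Match the timing across genotypes.

For every cell, compute R = replayed/initial mean peak-to-peak current. Saturated wild types should sit near one. Homozygotes above one probably had current in reserve, while values under one raise concern about adaptation, rundown or damage.

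Your number is the highest repeatable current before any damage, reported alongside both responses and R. If peaks stay rounded, call it a lower bound. This has not been widely tested, so make sure two bursts alone don't give the same boost.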